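Glance at brain immune cells fed tau protein, and you might decide that the faintest ones swallowed least. Yet antibodies that promote clearance can dim the staining, probably by hastening digestion, so ranking by brightness can favour the worst antibody.

Likewise, you might count adjacent sister astrocytes in maturing mouse cortex as recent divisions. But pairs separate ever more slowly, and some probably never do, so they remain common when division has nearly ceased. Both readings mistake persistence for supply.

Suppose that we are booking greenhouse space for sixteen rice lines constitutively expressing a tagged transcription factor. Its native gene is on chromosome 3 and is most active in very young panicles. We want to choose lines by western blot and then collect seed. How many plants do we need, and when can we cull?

The schedule rests on another snapshot, and whatever is short-lived will be undercounted. Synthesis now replaces uptake or division, and protein breakdown replaces digestion or separation. If seedling leaves destroy the factor quickly, an early cull loses good lines.

We can only suspect this in rice. In wheat, however, constitutively transcribed PLATZ1 can be undetectable in leaves, apparently because of the proteasome, while accumulating where its native gene is most active.

So keep every line until a pilot has compared young panicles with leaves and nontransgenic controls. Allow several transgene-positive siblings per line for dissection at one stage, plus others for seed. Before culling any transcript-positive blank, reserve a day to treat its leaf protoplasts with the proteasome inhibitor MG132 at 50 µM, against DMSO, sampling at zero, two and four hours.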